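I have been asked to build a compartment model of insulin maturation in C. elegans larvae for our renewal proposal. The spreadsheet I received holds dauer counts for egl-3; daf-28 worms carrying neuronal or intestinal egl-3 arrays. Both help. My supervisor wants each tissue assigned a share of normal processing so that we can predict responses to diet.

I can't turn these rescues into shares. Extra convertase might be secreted and reach precursors made elsewhere, letting gut match or outperform neurons without normally contributing much. Nor can I model free exchange by default. The evidence is slim and inexplicably mixed, with other phenotypes rescued only from select neurons.

I'll check our system by requesting a muscle line and non-transgenic sibling counts. Above all, I need native egl-3 removed separately from gut and neurons in daf-28 worms, backed by single-copy rescue. Whichever removals raise dauer frequency will define my required enzyme sources.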